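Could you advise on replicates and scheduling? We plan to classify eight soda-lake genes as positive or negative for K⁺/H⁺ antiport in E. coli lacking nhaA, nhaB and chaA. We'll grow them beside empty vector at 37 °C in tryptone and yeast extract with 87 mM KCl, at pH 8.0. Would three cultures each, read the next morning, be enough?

The number depends on the gap between having the gene and lacking it, and you are measuring that gap through an outcome that could arise in several ways. When a fallback takes over, even an important component makes little difference. For example, deleting a methyl group that a protein recognises on DNA can barely change binding, probably because the complex settles into another arrangement.

Your host has a fallback too. Given 87 mM KCl, it grows at pH 8.0 with only empty vector, probably by using its remaining transporters. You would spend your replicates on differences of degree and could discard good genes.

So drop the KCl before fixing the schedule. Keep pH 8.0 with 100 mM HEPES–Tris, because suppressing the control at pH 8.5 can suppress real positives too. Preculture without added KCl at pH 7.0 to an OD600 of 1.0, inoculate at 1%, and book the reading for 24 hours, as next morning may be too early. Triplicates are then a reasonable start, provided that a known K⁺/H⁺ antiporter grows while empty vector and a Na⁺(Li⁺)-only antiporter both fail.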